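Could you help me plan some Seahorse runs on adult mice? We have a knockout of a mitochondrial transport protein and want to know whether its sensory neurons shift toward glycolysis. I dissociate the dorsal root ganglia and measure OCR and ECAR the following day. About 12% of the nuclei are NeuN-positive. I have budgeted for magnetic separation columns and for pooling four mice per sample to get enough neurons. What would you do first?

Find out whether you need the columns, since they add handling and can lose large neurons. In overnight adult rat preparations, the small non-neuronal cells can contribute little even to ECAR, despite their numbers. That evidence is narrow, and mice need their own validation.

1. Clear debris through 15% BSA. Seed on bare assay plastic in medium containing 10% serum and cytosine arabinoside.

2. Shortly afterward, flush some wells of each genotype several times with medium. Adjust the delay and flushing until staining shows that neurons leave and most other cells stay.

3. Next day, run flushed and untouched wells with identical injections, then count with NeuN and DAPI.

4. Divide the flushed wells' background-corrected rate by their non-neuronal count. Multiply by the untouched wells' non-neuronal count, then divide by their corrected rate. Calculate this share for basal and stimulated OCR and ECAR.

Skip purification if those shares cannot plausibly explain a genotype difference. Otherwise, use the columns. For mixed cultures, pair the genotypes on each plate, normalize to nuclei, and verify matching neuronal percentages.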